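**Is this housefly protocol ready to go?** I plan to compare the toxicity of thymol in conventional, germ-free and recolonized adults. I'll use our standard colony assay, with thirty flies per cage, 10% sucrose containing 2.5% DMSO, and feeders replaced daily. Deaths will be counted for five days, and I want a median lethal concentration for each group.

**Best answer**

You're applying a recipe meant for ordinary animals to specially reared ones. An unnatural upbringing often leaves animals less able to take a chemical insult. Heartworm larvae grown in dishes, for example, stop moving at much lower drug concentrations than larvae from a host, probably because they develop poorly.

Your germ-free flies could likewise be vulnerable to the carrier itself. That would drag their lethal concentration down and make it seem that bacteria defend against thymol.

I can only suspect this in houseflies. In Drosophila, though, 2.5% DMSO alone can kill germ-free adults while conventional ones cope, and nobody knows why. Simply adding a no-solvent cage won't give you back a ruined curve.

Rebuild the assay around 0.25% for every group, with 25 µL of 400× stock per 10 mL, and check that the strongest stock dissolves. Before dosing, compare vehicle with plain sucrose for the full five days in all three groups, as recolonized flies may be sensitive too. Proceed if survival matches within each, and go lower if it doesn't.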